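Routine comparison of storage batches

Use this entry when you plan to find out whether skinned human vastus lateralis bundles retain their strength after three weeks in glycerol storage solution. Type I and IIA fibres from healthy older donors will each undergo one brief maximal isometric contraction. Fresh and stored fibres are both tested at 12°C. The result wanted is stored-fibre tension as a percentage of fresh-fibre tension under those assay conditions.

Fast human fibres can deteriorate during warm activation, and brief isometric experiments at 37°C are therefore run with glutaraldehyde-fixed ends, a preliminary contraction at 15°C and tiny length changes. This assay is performed at 12°C and makes no claim about body temperature, so the standard cold procedure applies.

1. Mount each fibre in relaxing solution with the usual attachments, so that both batches are handled alike.
2. Set the standard sarcomere length, because filament overlap affects force.
3. Measure width and depth to obtain cross-sectional area, since thicker fibres pull harder.
4. Zero the transducer at 12°C, pre-activate and activate to a plateau, then relax. The plateau above the relaxed baseline gives active force.
5. Divide that force by area and type the fibre by SDS-PAGE, so that a different mixture of types is not mistaken for a storage effect.
6. For each type, divide mean stored tension by mean fresh tension, multiply by 100 and enter the percentage in the batch record.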